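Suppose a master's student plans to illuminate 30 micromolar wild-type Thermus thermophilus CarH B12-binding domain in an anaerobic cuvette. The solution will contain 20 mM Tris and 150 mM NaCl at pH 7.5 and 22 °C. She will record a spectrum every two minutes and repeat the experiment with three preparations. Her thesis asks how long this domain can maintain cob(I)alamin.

**1. If all three decays agree, has she answered her question?**

No, she has shown only how the domain behaves in that solution. Co(I) becomes Co(II) faster in Tris than in phosphate, and will be gone in about an hour under her conditions. She would underestimate how long it can last, however good her repeats.

**2. Would slower decay in phosphate show that Tris attacks the cofactor?**

It would show only that the buffer affects the rate. Tris might react with Co(I), or phosphate might stabilise the bound cofactor, but neither idea has been tested. A thorough exchange deals with both.

**3. What should she do differently?**

She should move the protein into phosphate before illuminating it, keeping oxygen out. One reasonable, unrefined starting mixture is 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. She should then follow the slower loss of Co(I) at 388 nm and the growth of Co(II) at 475 nm, and quote the lifetime with its buffer, concentration, pH and temperature.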